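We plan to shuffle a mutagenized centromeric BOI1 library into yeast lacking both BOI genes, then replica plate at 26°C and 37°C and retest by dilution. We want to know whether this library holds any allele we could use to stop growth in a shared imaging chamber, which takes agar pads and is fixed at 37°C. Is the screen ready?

Best answer. A single hot plate can overlook mutants, because heat provokes responses that sometimes offset a defect. That matters whenever the overlooked mutants are ones you could have used.

It may well happen in your library. Several full-length boi1 mutants fail at 35°C but grow at 37°C, possibly helped by a rise in PI(4,5)P2, so a general hunt for alleles should be scored at 35°C.

But any such mutant would also grow in your chamber. Your screen rejects it correctly, and finding it couldn't change your answer. Hits may be scarce or absent, but run the plan as written, keeping colonies that grow at 26°C and reproducibly fail at 37°C.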